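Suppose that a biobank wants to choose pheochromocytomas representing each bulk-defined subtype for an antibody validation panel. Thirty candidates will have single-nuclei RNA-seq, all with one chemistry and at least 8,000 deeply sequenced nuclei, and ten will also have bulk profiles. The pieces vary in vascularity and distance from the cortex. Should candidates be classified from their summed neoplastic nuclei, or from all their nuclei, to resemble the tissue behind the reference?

Sparse counts are the familiar worry with nuclei, but adding thousands of deeply sequenced ones largely answers it. The choice really turns on whether a complete list of constituents ensures a faithful copy. It does so only if their weights are preserved too, and a procedure that samples locally and recovers unevenly can change those weights. The copy may then be classed with whatever shares its overrepresented constituents.

In these tumors, normal cells can supply almost none of the nuclei or most of them. A candidate yielding much endothelium or cortex can be drawn toward reference samples with the same admixture, probably because nuclear yield and bulk RNA contribution diverge. It would enter the panel under the wrong label, and a good antibody might be rejected for failing to stain it.

The biobank should take the first route and classify from neoplastic nuclei, although the reference is whole tissue. Subtypes that differ in vascularity can still be recognized from their tumor cells. The analyst identifies those cells by markers and inferred copy number, excludes normal populations including sustentacular cells, and sums raw counts before normalization and projection. A reference cluster defined by adjacent cortex represents contamination and needs no place on the panel.

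Because laboratories have reached differing results, all-nuclei profiles should also be built, and both versions checked against the ten bulk profiles. Unless that check favors pooling, the panel should be filled with tumors whose neoplastic-only calls are stable and supported by subtype markers and centroid correlations.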